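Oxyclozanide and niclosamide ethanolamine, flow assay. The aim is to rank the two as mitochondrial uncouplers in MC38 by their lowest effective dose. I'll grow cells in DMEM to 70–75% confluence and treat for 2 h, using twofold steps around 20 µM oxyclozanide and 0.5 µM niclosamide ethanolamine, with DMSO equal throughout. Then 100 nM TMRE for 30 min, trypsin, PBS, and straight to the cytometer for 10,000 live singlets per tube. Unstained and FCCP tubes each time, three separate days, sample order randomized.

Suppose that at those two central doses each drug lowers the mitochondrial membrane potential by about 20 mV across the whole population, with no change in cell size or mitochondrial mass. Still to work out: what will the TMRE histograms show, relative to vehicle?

I'll start from the Nernst relation. TMRE is a monovalent cation, so its accumulation changes tenfold for about 61 mV at 37 °C. A 20 mV loss leaves roughly 47% as much dye in the mitochondria, and with size and mitochondrial mass unchanged, fluorescence per cell should largely follow.

Could plasma membrane depolarization confuse this? It would reduce dye entry, and protonophores can act on that membrane too. However, it would take about another 20 mV there to match the mitochondrial effect. That seems unlikely at threshold doses, since the plasma membrane potential is set mainly by potassium conductance and glycolysis can support the sodium pump. A small contribution would only deepen the shift.

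I also wonder about self-quenching, since 100 nM is on the high side for TMRE. But the familiar brightening on depolarization is a transient seen when preloaded mitochondria release quenched dye into the cytosol. Here the drug comes first, and the cells load at the lower potential. Some quenching could compress the difference, but erasing it would require the signal to be almost saturated, which is unlikely under these ordinary staining conditions.

Finally, dye and drug can both leave during trypsinization and in PBS. With prompt acquisition, I expect the loading difference to survive, especially as there is no fresh dye supply for recovering mitochondria. I'd keep the drugs present during staining and the handling times matched.

So I expect each drug to give a single peak shifted left, with a background-subtracted median roughly half that of vehicle, perhaps 50–65%. That is about 0.2–0.3 log units, so the peaks will probably overlap vehicle while sitting well above FCCP and unstained cells. The two drug histograms should look alike, making niclosamide ethanolamine about 40-fold more potent by nominal concentration in this medium.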